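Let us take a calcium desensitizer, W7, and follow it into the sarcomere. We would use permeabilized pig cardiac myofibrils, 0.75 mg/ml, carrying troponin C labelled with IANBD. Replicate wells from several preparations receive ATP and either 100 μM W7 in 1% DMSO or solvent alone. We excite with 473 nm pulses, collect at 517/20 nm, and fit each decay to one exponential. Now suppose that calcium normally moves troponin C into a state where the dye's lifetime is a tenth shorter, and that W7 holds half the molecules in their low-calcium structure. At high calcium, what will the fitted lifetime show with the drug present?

We can start by setting the low-calcium lifetime to 1, so that the high-calcium control reads 0.90. With W7, half the molecules decay at 1 and half at 0.90. Lifetimes this close look like a single exponential. The longer-lived state supplies slightly more photons, but that only moves the average from 0.950 to about 0.953.

Now we ask what else differs between the wells. DMSO is matched, but any light from W7 itself would appear only in the treated wells and would not cancel. At 100 μM, the drug greatly outnumbers the probe, which is roughly micromolar or less, and a few percent of extra photons with a very different lifetime could distort our result. However, W7 is a chloronaphthalenesulfonamide that absorbs in the ultraviolet. It lacks the amino donor on the ring that shifts dansyl dyes to longer wavelengths, and 473 nm light should leave it essentially unexcited. It likewise absorbs too little to filter the excitation or accept energy from NBD.

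We might also wonder whether the controls use ATP faster and slip into rigor first. With roughly 1 to 2 μM myosin heads turning over a few times per second at most, the usual millimolar ATP lasts on the order of tens of minutes, so a prompt reading is safe.

We therefore expect W7 to lengthen the fitted lifetime to about 0.95 of the low-calcium value. That is roughly 5 to 6% above the high-calcium solvent control, reversing about half of the calcium effect.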